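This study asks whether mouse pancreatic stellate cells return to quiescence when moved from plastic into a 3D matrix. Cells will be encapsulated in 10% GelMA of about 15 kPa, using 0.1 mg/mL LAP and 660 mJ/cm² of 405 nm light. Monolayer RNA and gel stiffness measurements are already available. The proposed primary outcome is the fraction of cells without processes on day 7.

Viability will be analyzed before shape. LAP combined with light can kill these cells even at this low dose, probably through radicals, so counting all round cells as quiescent could mistake death for rest.

To limit that damage, the main arm will receive 5 mM N-acetylcysteine, from a pH 7 stock, for two hours at 37 °C immediately before harvest. Cells will be washed three times in PBS, detached, embedded and promptly crosslinked. The antioxidant will be kept out of the precursor, where it could impair gelation. A control arm will omit pretreatment.

Day 7 survival will be measured by annexin V/propidium iodide cytometry following a 30-minute digestion in 3 mg/mL collagenase. In parallel gels with live/dead staining, only live cells will be scored for processes and connections. We expect pretreatment to permit networks while preventing only some of the death.

ACTA2, CTGF, IL6 and LIF will be compared with monolayers to detect unintended activation. Neither similar expression nor roundness alone will be reported as proof of quiescence, and conclusions will be restricted to the first week.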